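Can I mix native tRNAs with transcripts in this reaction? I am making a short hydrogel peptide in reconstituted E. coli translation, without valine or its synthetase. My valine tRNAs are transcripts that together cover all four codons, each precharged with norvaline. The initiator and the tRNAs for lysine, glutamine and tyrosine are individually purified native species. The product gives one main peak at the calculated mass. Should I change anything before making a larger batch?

Best answer: Your mixture is fine, so go ahead.

Combining native tRNAs and transcripts causes trouble when synonymous codons are meant to encode different residues. A native isoacceptor can then take a weaker transcript's codon despite a mismatch, probably helped by its modifications. Even hyperaccurate ribosomes let some of this through, because they reject G:A at the third codon position but accept C:A (anticodon base first). For that job, you would start with transcripts for every competing isoacceptor.

In your reaction, however, all four valine codons encode norvaline, and every valine tRNA carries it. Whichever one wins, the same residue goes in. Your native tRNAs serve other codon families, so you have no reason to replace them, change ribosomes or measure how the valine readers share their codons.

Scale up at the same concentrations, using freshly charged tRNA. Include the usual control without template, confirm the mass of the new batch, and quantify it against a standard as you normally would.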